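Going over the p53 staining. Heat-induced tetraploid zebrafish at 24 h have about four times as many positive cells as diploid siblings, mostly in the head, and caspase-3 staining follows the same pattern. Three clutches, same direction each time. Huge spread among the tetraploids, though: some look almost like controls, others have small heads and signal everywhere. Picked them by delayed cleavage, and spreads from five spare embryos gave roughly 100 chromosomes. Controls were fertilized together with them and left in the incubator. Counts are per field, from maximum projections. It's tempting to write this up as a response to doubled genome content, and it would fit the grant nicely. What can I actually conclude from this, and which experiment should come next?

You can conclude that heat-shocked embryos selected for delayed cleavage show more p53 staining and apoptosis than untreated siblings, consistently across three clutches. You can't yet attribute that to genome doubling, because only the tetraploid group was heated and selected.

I would weigh these explanations:

- Abnormal mitoses and mosaic aneuploidy are my best bet. Heat disrupts centrosomes and spindles, and variable chromosome loss would explain the range from nearly normal to small-headed. Five spreads show that the method produces roughly tetraploid cells, but don't establish the ploidy of the stained embryos.
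- Heat injury could cause this regardless of ploidy, even after a clean cleavage delay. Tolerance peaks briefly between pronuclear fusion and first prophase, about 18 minutes after fertilization at 28 °C, and the customary 13 and 22 minute starts fall on either side. The head pattern doesn't discriminate, as proliferating neural tissue dies readily after many insults.
- Doubling itself may contribute, although if the nearly normal embryos are true tetraploids, it isn't sufficient for a strong response at 24 h.

Next, repeat with each clutch fertilized in vitro and split into untreated controls and shocks at your usual time and at 18 minutes (or 22, if you already use 18). The peak can shift, so check it first in two-minute steps, scoring morphology at 24 h. Keep both delayed and on-time embryos from each shock. A shock outside the effective window is a weaker control, because it heats a stage with different tolerance. Handle them identically and match developmental stage. Aim for 15 to 20 per group in each of three clutches, recording morphology, staining the head and measuring DNA content from the trunk and tail of each individual. Flow cytometry will miss small chromosome imbalances, so also score micronuclei and lagging chromosomes in the head.

High signal in shocked diploids would implicate the treatment, as would signal that changes with shock time among confirmed tetraploids. Signal that tracks mosaicism or mitotic errors would point to chromosome instability, which could itself follow from doubling. A similar rise at both times in uniform tetraploids with clean mitoses, but not in shocked diploids, would support your idea, and I would then confirm it with pressure-induced tetraploids.

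Before that, recount your existing stacks blind, as the fraction of positive nuclei in a defined 3D region, with clutch as the replicate. Cell size, head size and overlap in projections all distort counts per field. For the grant, present the elevated staining as preliminary data and genome doubling as the hypothesis.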